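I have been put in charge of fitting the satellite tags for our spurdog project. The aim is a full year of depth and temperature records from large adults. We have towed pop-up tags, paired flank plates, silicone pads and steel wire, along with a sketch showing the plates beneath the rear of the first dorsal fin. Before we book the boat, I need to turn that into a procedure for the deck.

A pop-up record describes the shark only while the wires stay in it, and wires in thin muscle do not stay put. They work gradually outward, presumably because the tag is always tugging. If I follow the sketch, I risk losing most of the harnesses around month six or seven, however secure they look at release.

So I will move both plates forward until their leading holes lie over the base of the first dorsal spine. The front hollow needle must cross from flank to flank through the cartilage where that spine begins, which should feel tougher than muscle. The second needle runs parallel through the muscle one hole spacing behind. Then I can thread the wires and fasten the plates over their pads.

There is no established depth, so I need a carcass of matching size to find a path that misses both the hard spine and the backbone. Support for this anchor is slim and comes from pregnant females. I will retrieve early floaters where possible, since plates and harness still attached would suggest pull-through.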